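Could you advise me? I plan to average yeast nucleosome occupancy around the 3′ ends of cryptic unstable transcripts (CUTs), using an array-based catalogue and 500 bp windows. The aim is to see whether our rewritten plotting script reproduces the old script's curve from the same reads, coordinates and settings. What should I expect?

Your curve pools entries that may behave differently, and pooling weakens whatever belongs to only some of them. Neurons firing at two opposite points of a stimulation cycle can even score as unresponsive once their spike timings are averaged.

Here, about a fifth of array-defined CUTs fail to show the defining accumulation in RNA-seq of cells lacking the nuclease Rrp6. Possibly misclassified, they supply most of a mild 3′ dip. Anyone describing CUTs must therefore retest the entries and plot the groups separately.

But that error requires a claim about the class, and you are comparing two programs. Both receive the same mixture, so its composition cannot make them disagree. Keep the whole catalogue, run both scripts and subtract the curves. Expect agreement to within rounding, including any dip, and trace any larger difference to the code.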